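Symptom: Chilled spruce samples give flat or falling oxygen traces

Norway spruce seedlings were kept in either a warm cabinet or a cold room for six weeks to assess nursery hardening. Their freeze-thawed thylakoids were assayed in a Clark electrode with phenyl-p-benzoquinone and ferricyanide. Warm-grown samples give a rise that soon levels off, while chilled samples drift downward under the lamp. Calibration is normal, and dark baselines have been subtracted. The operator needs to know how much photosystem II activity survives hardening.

The likely cause is light-driven oxygen uptake in air-saturated buffer. Spruce and pine thylakoids can consume oxygen while PSII produces it, and the electrode records only the balance. The acceptors do not prevent this, and a dark baseline cannot capture it. Cold acclimation strengthens uptake in pine, so do not assume your chilled samples have lost all activity.

Repeat both treatments with the oxygen removed.

1. Calibrate, then add 0.5 mL of 50 mM HEPES-KOH (pH 7.5), 5 mM MgCl₂ and 100 mM sorbitol at 10–12 °C, with 250 µM phenyl-p-benzoquinone and 500 µM ferricyanide. Freeze-thawed membranes need no uncoupler.
2. Close the chamber and pass nitrogen through a needle until the reading is zero.
3. In darkness, add thylakoids containing 50 µg of chlorophyll. Continue bubbling until the reading is zero again, usually about 8–10 seconds. Skipping this leaves the oxygen carried in by the sample available for uptake.
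4. Turn off the gas, seal without bubbles and promptly give 60 seconds of light.
5. Take an early straight portion of the trace, before accumulating oxygen feeds much uptake. Multiply its drift-corrected slope (nmol/mL/min) by the volume (mL) and by 60, then divide by chlorophyll (µg) to obtain µmol O₂/mg chlorophyll/hour. Give the 60-second yield too, and label both as net.
6. Assay matched aliquots in air. Purging rests on limited Scots pine evidence, so let this pairing decide for spruce. Lower or reversed traces in air indicate oxygen-dependent interference.

Do not expect 25 µM DCMU to give a flat blank in air, because uptake continues after water oxidation stops.

If readings remain erratic, inspect the electrode membrane, since spruce thylakoids can stick to it. You may then need membrane-inlet mass spectrometry with 10% H₂¹⁸O, which shows production mainly at mass 34 and consumption mainly at mass 32.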